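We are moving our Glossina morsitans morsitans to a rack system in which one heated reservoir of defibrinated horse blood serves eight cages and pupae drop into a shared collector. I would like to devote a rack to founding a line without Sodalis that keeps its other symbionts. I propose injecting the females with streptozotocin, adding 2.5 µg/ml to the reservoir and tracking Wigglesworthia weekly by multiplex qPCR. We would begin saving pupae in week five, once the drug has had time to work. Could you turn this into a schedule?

Lower the reservoir concentration first, or your collector may be empty by week five. Streptozotocin at 2.5–20 µg/ml causes the ovaries to atrophy, and deposition ends after the first gonotrophic cycle. Wigglesworthia remains at its usual density, which points to toxicity in the fly itself. Your weekly assay would therefore look healthy while the whole rack became sterile.

1. Stock the rack with newly emerged females of the same age so that their cycles roughly coincide. Give control cages their own drug-free reservoir and collector.
2. Mix streptozotocin at 0.5 µg/ml, which is 0.5 mg per litre, into every meal, starting with the first. Feed about every 48 hours. Omit the injection, which alone removes only about half the Sodalis and is unnecessary with feeding.
3. Add males on day three or four, and keep medicating throughout reproduction.
4. For each cycle, divide larvae deposited by surviving females and compare with the controls. Do not declare success before the second cycle. Should output stop, dissect females and measure Wigglesworthia. Shrunken ovaries with normal density suggest toxicity rather than symbiont loss.
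5. Empty the collector daily from the first deposition, and store all pupae by cycle.
6. Sample each cohort for Sodalis using both single-copy exochitinase qPCR and microaerophilic culture, with untreated flies as positives. Divide Wigglesworthia and Wolbachia genome copies by host genome copies, and compare with age-matched controls.
7. Move cleared cohorts to their own clean feeder and intercross them without antibiotic. Confirm that the next generation is negative, then test every two weeks.

The regimen comes from a single colony, and neither the lowest effective dose nor the exact toxic threshold is known. Measure the yield from this rack before committing more flies.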